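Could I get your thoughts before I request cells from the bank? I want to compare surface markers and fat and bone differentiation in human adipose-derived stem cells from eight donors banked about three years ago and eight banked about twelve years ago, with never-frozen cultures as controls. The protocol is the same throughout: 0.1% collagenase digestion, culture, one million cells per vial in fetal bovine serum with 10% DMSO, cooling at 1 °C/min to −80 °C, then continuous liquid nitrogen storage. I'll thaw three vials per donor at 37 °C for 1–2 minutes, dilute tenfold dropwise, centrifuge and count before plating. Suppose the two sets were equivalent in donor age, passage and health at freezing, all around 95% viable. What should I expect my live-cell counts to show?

The first question is whether nine extra years can add damage. In liquid nitrogen, cells sit well below the glass transition, at roughly −130 °C, where diffusion and ice growth effectively stop. Background radiation contributes only tens of milligray at most, far too little to change viability. Repeated warming could matter, but continuous storage gives no reason to suspect it.

The reagents and handling have their own side effects. Collagenase trims surface proteins, but these are replaced during culture. Serum cushions membranes, while DMSO is toxic when warm and causes osmotic swelling on dilution. Rapid thawing and dropwise dilution limit that injury, and the remaining 1% is removed after centrifugation. Tube walls and the discarded supernatant claim some cells. These losses may reach tens of percent, but apply equally to both sets.

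Live-cell counts should therefore be similar after three and twelve years, with donor and vial variation exceeding any storage effect. As a rough estimate, expect 80–90% viability and 600,000–900,000 live cells per vial, with viability somewhat below that of never-frozen cultures. Immediate counts will miss some apoptosis over the first day in both groups, but there is no reason to request extra vials from the older set.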